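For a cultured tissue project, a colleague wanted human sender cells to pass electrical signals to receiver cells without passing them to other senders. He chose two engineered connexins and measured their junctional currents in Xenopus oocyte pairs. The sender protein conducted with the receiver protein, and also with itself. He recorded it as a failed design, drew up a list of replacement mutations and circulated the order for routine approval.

The order is premature, because the protein has yet to be tried in the kind of cell it must work in. His recordings may be entirely sound. Even so, a connexin that joins frog oocytes to each other can leave mammalian cells without detectable coupling. Only one variant is known to support this warning, which justifies a retest but promises no rescue.

He should express the proteins in human cells with Cx43 and Cx45 knocked out, verify delivery to the surface, and make dual patch recordings. About ten pairs each of sender with sender, receiver with receiver, sender with receiver, and untransfected cells would be a reasonable start. The untransfected pairs define background, and the mixed pairs show that the proteins function.

Persistent current between senders would justify the new mutations. If current rises above background only in mixed pairs, and the measurements are precise enough to exclude disruptive crosstalk, he should retain the original design. He should then confirm selectivity in the tissue's own cells, whose native connexins could provide another path for the signal.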